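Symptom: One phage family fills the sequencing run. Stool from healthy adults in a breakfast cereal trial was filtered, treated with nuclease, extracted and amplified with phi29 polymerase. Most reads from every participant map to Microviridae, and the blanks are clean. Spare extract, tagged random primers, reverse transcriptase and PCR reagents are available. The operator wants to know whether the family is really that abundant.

The usual first move is to replace phi29 with tagged reverse transcription followed directly by PCR (SISPA). Expect Microviridae to stay about as dominant. Reverse transcriptase also copies their single-stranded DNA, and leftover primer can add the second tag during PCR, so no separate second-strand step is needed. Agreement could therefore reflect a shared bias. Instead, run quantitative PCR on unamplified extract for the leading Microviridae and several double-stranded phages, and compare copy ratios with length-adjusted read ratios. Labs report mixed results, so check your own workflow with single- and double-stranded spike-ins.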